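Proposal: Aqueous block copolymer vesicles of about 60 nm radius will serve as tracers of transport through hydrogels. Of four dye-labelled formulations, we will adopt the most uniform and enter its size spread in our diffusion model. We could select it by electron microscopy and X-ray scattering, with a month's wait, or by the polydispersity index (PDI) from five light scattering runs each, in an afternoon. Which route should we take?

Review: The faster route derives a population's variability from a small feature of one averaged curve. Any estimate of that kind is fragile when members contribute very unequally, since rare strong contributors distort it and numerous weak ones go unnoticed. Repetition reproduces the distortion.

In your samples the strong contributors would be aggregates, and the weak ones small spheres or undersized vesicles. This probably explains why PDI can either flatter or penalise a formulation. If it flatters yours, small labelled particles will run ahead through the gel, and you may credit the gel with channels that it does not have.

Take the first route. Vesicles with a PDI below 0.1 can still be broadly distributed, and preferring 0.08 to 0.13 can select the worse batch. Keep √PDI out of the model too, because it can roughly double a narrow spread yet understate that of a mixture.

Inspect all four by transmission electron microscopy, since even a good X-ray fit cannot exclude small spheres. Collect small-angle X-ray patterns at about 1% w/w, extending below the first minimum at π/R, roughly 0.05 nm⁻¹ for a mid-membrane radius R of 60 nm. Give radius and membrane thickness their own Gaussian distributions in the fit, and account for instrumental smearing. Adopt the sphere-free formulation with the smallest relative standard deviation in radius, and put that value in the diffusion model.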